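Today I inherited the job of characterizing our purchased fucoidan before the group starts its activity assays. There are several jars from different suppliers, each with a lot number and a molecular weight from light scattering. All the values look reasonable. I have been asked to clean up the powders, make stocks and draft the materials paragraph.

I am tempted to start with cleanup, but nothing here tells me what the jars contain. Even a powder without fucoidan can give a respectable size, and I could spend days dialyzing it for nothing. I need evidence of fucose and sulfate from every untouched lot.

Infrared is quickest. I'll look at 1210–1260 cm⁻¹ for sulfate and give no credit for 1000–1100 cm⁻¹, where mannitol would also appear.

For sugars, I'll give 10 mg two hours at 120 °C in 2 M trifluoroacetic acid, then dry, redissolve and filter it. Anion-exchange chromatography with pulsed amperometry, calibrated with fucose, glucose, mannitol and uronic acids, will give amounts per gram. An unhydrolyzed sample will expose free sugars.

Combustion analysis lets me estimate sulfates per residue as 2.25 × (%S/%C), if I assume six-carbon units and only sulfate-bound sulfur.

I'll make stocks where the results agree on plentiful fucose and sulfate. Jars missing either get replaced, and those consisting mostly of something else get described as mixtures. For now, my draft will say "sold as fucoidan, identity unverified," with lots and mass concentrations only.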